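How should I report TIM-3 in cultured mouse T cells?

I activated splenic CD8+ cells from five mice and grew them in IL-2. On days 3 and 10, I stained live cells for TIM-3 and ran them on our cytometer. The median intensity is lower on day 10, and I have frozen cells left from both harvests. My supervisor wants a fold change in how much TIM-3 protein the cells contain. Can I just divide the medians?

Best answer: That ratio describes only the surface. Human CD8+ cells expanded in IL-2 can lose surface TIM-3 while gaining total protein, because older effectors keep much of it inside. Whether mouse cells do so needs checking.

Surface-stain two aliquots per harvest with saturating antibody, fix and permeabilize both, then restain just one with the same conjugate to measure the total. Subtract matched backgrounds and calculate day 10/day 3 separately for surface and total. Your supervisor needs the second ratio, which you should confirm by immunoblotting whole-cell lysates.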